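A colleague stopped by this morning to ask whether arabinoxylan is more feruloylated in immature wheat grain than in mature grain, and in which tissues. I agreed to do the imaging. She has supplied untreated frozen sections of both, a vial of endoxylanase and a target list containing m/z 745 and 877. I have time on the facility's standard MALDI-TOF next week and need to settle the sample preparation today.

I must put acetylxylan esterase in with the xylanase. Without it, the immature sections will release abundant acetylated oligomers at 743 and 875, and the instrument will count their M+2 isotopes as her targets. True ferulate signal is so weak at that age that I could hand her an acetyl map and the wrong answer about which stage has more. The removal has to be enzymatic, since alkali cleaves ferulate esters too.

I will try a CE6 esterase, first making sure a feruloylated standard survives it. Both ages will receive the desalted enzyme pair for three hours at 40 °C in a saturated chamber, followed by equal internal standard. The immature tissue sets the esterase dose, which must erase the 42 Da ladders seen on adjacent sections given only xylanase.

My acceptance test is losing 743 and 875 while keeping 745 and 877. Any leftover parent means subtracting its predicted isotope, roughly a tenth of its intensity, and distrusting small differences. She will get feruloylated-to-nonferuloylated ratios, labeled as relative values.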